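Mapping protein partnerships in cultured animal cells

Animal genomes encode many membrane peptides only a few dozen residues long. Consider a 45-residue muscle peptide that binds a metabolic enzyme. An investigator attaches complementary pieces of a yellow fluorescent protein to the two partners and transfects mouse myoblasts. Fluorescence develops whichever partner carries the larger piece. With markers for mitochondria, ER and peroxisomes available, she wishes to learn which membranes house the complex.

Fluorescence establishes that the pieces have joined, but says nothing about whether their carriers were delivered correctly. A tag heavier than its peptide can close off one destination and leave another available. The resulting image looks convincing despite being incomplete, and using the lighter piece is no guarantee against this.

Three variables therefore require testing. The first is fragment assignment: both reciprocal pairs are imaged with each marker, with negative and single-color controls, and overlap is scored separately over three experiments. The second is tag position: the comparison is repeated with the peptide's other end tagged. The third is abundance: DNA input begins near the lowest detectable level and is raised to see whether the distribution shifts.

Each partner is also viewed alone as a full-length fluorescent fusion. Conflicting patterns are all reported. Masking is supported when mutating the suspected signal, with the opposite end tagged, removes the same compartment. Immunostaining untagged peptide provides an independent check.

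How often compartments are missed is uncertain. These comparisons matter less for fusions already known to localize and function normally.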